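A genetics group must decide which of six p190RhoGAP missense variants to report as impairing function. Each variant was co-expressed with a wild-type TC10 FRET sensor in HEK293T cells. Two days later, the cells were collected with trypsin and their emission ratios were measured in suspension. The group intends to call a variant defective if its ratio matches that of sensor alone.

**Can these ratios support that classification?**

They cannot. Trypsinization itself drops this sensor from almost maximal activity to baseline, so working variants would also look defective.

**What should the group measure?**

It should read attached monolayers, classifying variants only if sensor alone sits near an active mutant and normal p190RhoGAP moves it toward an inactive mutant.

**When would suspensions be useful?**

They suit GEFs, because activation shows best from a low start. Other sensors or cell lines may behave differently, so test both preparations with mutant controls before choosing.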